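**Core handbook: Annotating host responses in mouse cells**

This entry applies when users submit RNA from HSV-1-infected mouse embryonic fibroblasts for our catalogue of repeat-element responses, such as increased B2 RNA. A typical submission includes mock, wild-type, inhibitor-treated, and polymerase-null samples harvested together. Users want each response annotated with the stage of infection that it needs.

Blocking viral DNA synthesis also sharply lowers total viral RNA, because fewer genomes are available to transcribe. Drugs and polymerase deletion share this effect, so their agreement cannot justify the label "requires replication."

1. Check whether the response survives a verified block. If so, label replication dispensable and stop.
2. Otherwise, request a matched set including an ICP4 mutant. This is the essential control, because it stays transcriptionally active without replicating.
3. Run genome qPCR and measure the response throughout, since the mutant's behavior needs verifying in these cells.
4. Add spike-ins to equal total RNA before ribosomal depletion, and confirm steady rRNA. Report (viral reads / spike-in reads) × 1,000,000 for all samples. Unequal host shutoff distorts library-size scaling.
5. Enter "replication not strictly required" if any verified nonreplicating virus induces and a second assay agrees. One counterexample is enough.
6. If none induces, enter "unresolved" unless some reach the viral RNA levels of inducing infections. Only then do the negatives support dependence.
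7. Record any link to RNA amount as tentative, because a mutant could act by its own route.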